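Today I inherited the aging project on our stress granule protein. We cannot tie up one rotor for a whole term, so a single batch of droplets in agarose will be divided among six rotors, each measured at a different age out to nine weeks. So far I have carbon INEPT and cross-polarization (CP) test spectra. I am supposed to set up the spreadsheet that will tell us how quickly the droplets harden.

The standard spreadsheet would pair a falling INEPT curve with a mirror-image CP curve, but that assumes each mobile molecule always gives the same signal. Leftover liquid protein may tumble faster with age. My oldest rotor could then have plenty of solid and also the strongest, sharpest INEPT spectrum, and I might wrongly blame overpacking.

So I need two independent curves. CP may start within hours and eventually level off. INEPT must be free to dip, climb, and keep climbing afterward.

I'll record both spectra on every rotor straight after packing, giving each its own reference without calling it solid-free. One rotor gets followed closely for two days. Differences of about 10% between sessions won't count for much.

I also need columns for linewidth and the proton and carbon transverse relaxation times. Dividing INEPT area by exp(−tH/T2H − tC/T2C), with tH and tC the total transfer delays, estimates the relative mobile population.

Other groups report mixed outcomes, so I'll check whether our lines narrow and whether this correction removes any gain.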